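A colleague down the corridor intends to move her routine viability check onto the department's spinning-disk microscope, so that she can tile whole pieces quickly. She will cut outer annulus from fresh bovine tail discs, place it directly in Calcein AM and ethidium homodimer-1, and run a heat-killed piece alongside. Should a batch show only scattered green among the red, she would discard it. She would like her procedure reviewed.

This procedure would have her discarding healthy discs. Direct staining misses most live cells in bovine outer annulus while damaged cells still label, so good tissue reads almost wholly dead. Changing microscopes cannot recover unstained cells, and her killed piece will look correct regardless.

She should add one hour at 37°C in 1 mg/mL Collagenase P, in serum-free high-glucose DMEM, ahead of the dyes. Healthy tissue then reads about 90% alive. She should judge each batch against fresh live and killed outer annulus controls digested the same way.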